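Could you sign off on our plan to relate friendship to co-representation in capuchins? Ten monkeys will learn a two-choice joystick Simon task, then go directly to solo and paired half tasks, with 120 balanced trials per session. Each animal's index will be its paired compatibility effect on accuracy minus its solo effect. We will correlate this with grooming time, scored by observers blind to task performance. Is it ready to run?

Your index subtracts a baseline taken under a rule that the subjects have had no chance to learn. Training always calls for action, whereas the baseline calls for restraint half the time. If the old habit persists, behaviour stops varying with the stimulus, and subtracting the baseline removes none of what it was meant to remove.

Here, a lone monkey may simply make its remaining response every time. It then gets half the compatible and half the incompatible trials right, and your index becomes the paired effect minus nothing. Ordinary spatial interference would be counted as co-representation. Even a correlation with grooming might only mean that friends are better at taking turns.

A solo zero is informative only if the monkey withholds selectively. Not every lab finds the same behaviour, so pilot the half task and compare each animal's response rates on go and no-go trials. If both are near one, add go/no-go training before you start. Present stimuli centrally, begin with forced-correct trials, then allow errors, paying for correct responses and correct withholding. Build from a one-second wait to the full window, advancing after two consecutive 40-trial blocks at 80% correct. Require eight out of ten on a refresher before each session, and confirm that withholding survives during testing. Calculate the index only from those later sessions, in which the solo effect may account for much of the paired one.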